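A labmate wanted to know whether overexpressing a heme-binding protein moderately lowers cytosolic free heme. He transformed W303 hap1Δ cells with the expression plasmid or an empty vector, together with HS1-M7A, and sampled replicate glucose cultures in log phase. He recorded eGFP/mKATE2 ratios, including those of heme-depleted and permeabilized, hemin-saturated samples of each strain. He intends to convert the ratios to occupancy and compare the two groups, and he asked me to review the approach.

The usual approach is to pick M7A by default, and its flaw is that it assumes a partly filled sensor. That assumption tends to fail in yeast with functional Hap1, including ordinary W303. Such cells have enough heme but keep little of it free, leaving M7A near its floor. A decrease is then better sought with HS1, which is around 70% loaded.

His strain, however, has HAP1 deleted, so the concern does not apply. What counts is the state of that gene, whatever the parent strain is called. Without Hap1, free heme is higher, as it is in S288C derivatives, and M7A should sit at roughly 25-60%. It can register a moderate shift in either direction. Switching to HS1 would make matters worse, since it would be almost saturated.

He should proceed as planned. For each culture's ratio R, he should calculate (R − R_empty)/(R_full − R_empty), using that strain's depleted and saturated samples as the limits. A drop relative to the empty vector that clearly exceeds replicate variation can be read as a reduction in free heme.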